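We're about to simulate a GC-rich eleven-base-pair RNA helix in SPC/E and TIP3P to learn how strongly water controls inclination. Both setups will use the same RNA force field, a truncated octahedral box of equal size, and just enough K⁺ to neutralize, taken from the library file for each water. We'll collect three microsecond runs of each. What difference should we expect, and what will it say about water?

The RNA force field generally has the largest influence, but yours is held constant.

Less obvious is that choosing one component also chooses another for you. The resulting difference contains both contributions, and if they push the same way, the intended variable looks stronger than it is. Your library files describe different potassium ions. In a common family, the radius parameter is 1.59 Å for SPC/E and 1.71 Å for TIP3P, with different well depths too. Reading the entire gap as hydration would overstate water's influence.

Expect about a degree more inclination in SPC/E, with perhaps half to all of it due to ions. Those sizes rest on thin evidence. The SPC/E potassium spends more time touching the major groove and phosphates, plausibly compacting the helix by screening backbone repulsion, even though both boxes hold the same number.

To learn about water, rerun each setup with the other's ion file. Measure inclination on the central seven pairs, and count cations within about 3.5 Å of the nearest RNA atom. Giving SPC/E the TIP3P ions should lower both numbers, and the reverse exchange should raise them. Average the ion effect over the two waters and subtract it from your original gap.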